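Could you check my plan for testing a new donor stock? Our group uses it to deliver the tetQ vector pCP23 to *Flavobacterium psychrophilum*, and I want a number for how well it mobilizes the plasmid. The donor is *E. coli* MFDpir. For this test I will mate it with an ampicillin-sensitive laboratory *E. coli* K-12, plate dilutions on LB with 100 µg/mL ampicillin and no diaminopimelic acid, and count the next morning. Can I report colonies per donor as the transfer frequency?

Yes, you can. Counts from this vector become unsafe when *F. psychrophilum* is the recipient and sits on tetracycline-TYES for about a week. It can then produce hundreds of colonies without receiving any plasmid, which is the reason for using gentamicin selection in those matings.

Your recipient is *E. coli*, and you are selecting overnight for the vector's ampicillin marker. Neither the organism nor the antibiotic involved in that background is on your plates. The donor cannot grow without diaminopimelic acid, and the recipient needs the plasmid to form colonies on ampicillin, so the usual reading applies.

1. Wash the donor free of antibiotic, mix it with the recipient, and mate on LB agar containing 0.3 mM diaminopimelic acid.
2. Resuspend the cells and plate dilutions on your selective agar.
3. Titer the donor input on agar with the supplement.
4. Count after overnight growth at 37°C, correcting for dilution and volume to obtain totals per mating.

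Keep pCP23 as it is, and report total transconjugants divided by input donors.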